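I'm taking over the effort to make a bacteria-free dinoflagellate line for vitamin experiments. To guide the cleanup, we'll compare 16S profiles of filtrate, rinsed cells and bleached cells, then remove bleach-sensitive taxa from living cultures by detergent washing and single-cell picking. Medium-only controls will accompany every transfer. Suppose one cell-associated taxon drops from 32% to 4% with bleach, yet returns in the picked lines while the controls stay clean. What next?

Dirty medium would be everyone's first guess, but clean controls argue against it. The step I distrust is going from "this treatment reduces it" to "it must all be within reach". A harsh agent may act deeper than intended, and removing an exposed majority says little about a protected minority that can rebuild the population.

We'd be using bleach sensitivity to decide that detergent can reach this bacterium. If it actually multiplies inside the algae, I could spend months on stronger washes, killing hosts while carrying it along in the survivors.

And those numbers would allow that. An endosymbiont can shrink from about a third of reads to less than 5% after hypochlorite, maybe because its DNA is attacked inside the cell, maybe because it has an abundant stage outside. Stubborn attachment would fit too.

I'd record it as closely associated, with location unresolved, and pause the washing. Next would come fluorescence in situ hybridization with a taxon-specific probe and an antisense control. I'd search many cells, since most may be negative, and use orthogonal confocal views to see which side of the wall it's on before choosing another treatment.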